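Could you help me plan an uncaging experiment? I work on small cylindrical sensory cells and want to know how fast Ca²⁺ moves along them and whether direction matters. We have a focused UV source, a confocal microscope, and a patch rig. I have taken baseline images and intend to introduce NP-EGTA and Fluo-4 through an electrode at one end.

Leave the electrode out and load both compounds as AM esters. Whole-cell loading can slow spread severalfold and create a directional difference, probably because the pipette continually supplies fresh cage that captures approaching Ca²⁺. That matters more than knowing the concentrations.

Dilute 4 mM DMSO stocks of NP-EGTA AM and Fluo-4 AM to 20 µM each, just before use, in DMEM plus 250 µM sulfinpyrazone. Incubate for 40 minutes at 37°C, wash three times with L-15, and go straight to the confocal at room temperature.

Illuminate one tip with a 5 µm spot for about 5 ms, extending the pulse only until the other tip responds. Back off if plateaus grow longer with response size, which suggests saturation. Normalize each pixel to its preflash mean as (F − F₀)/F₀, then fit distance against half-rise time and read the slope as speed. Compare directions using similarly sized responses from the same batch.

This advice rests on limited work in young rodent hair cells, so check that your cells stay healthy. Isolated adult cells may need milder loading.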